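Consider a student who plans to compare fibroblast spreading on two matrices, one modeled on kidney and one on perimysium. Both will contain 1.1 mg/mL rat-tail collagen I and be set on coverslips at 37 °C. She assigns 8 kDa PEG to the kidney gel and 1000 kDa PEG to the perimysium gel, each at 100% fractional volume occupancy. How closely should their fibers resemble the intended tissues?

The assignment treats a dissolved helper as though it were a mold, with larger molecules making larger objects. A crowder has no such templating role. It alters the space available to assembling units and the ease with which they move. Since these influences can oppose each other, the relation between crowder size and product size has to be learned for each system.

For PEG and rat-tail collagen at this occupancy, the relation is inverse over this range. One proposed explanation is that viscous solutions of long chains hinder assembly. Each of the student's gels will thus resemble the other's target, and she would attach each cell response to the wrong tissue.

She should swap the polymers. The 8 kDa PEG produces the long, thick bundles of perimysium, which gelation at 4 °C does not rival, while 1000 kDa produces short, kidney-like microfibers. Uncrowded collagen is finer still.

Each PEG is prepared in PBS at twice its final concentration, about 400 mg/mL for the 8 kDa stock, and mixed 1:1 with neutralized collagen. After one hour at 37 °C and two washes, she should compare fiber dimensions with stained sections. She should also measure stiffness before attributing spreading to architecture, since bundled gels can be about five times stiffer than essentially uncrowded ones and may also differ from her kidney gel.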